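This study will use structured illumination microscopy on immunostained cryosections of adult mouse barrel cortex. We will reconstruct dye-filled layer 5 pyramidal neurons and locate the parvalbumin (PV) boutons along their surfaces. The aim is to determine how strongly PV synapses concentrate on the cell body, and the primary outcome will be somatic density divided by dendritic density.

Fluorescence counts include only synapses whose required markers label detectably. In array tomography of this region, gephyrin misses somatic PV synapses more often than dendritic ones, deflating the ratio. Because those rates may not transfer to our microscope, we will select about 100 PV/VGAT contacts per compartment, blind to postsynaptic signal, and score missing gephyrin and GABA-A receptor α1 against shifted-channel controls. Our starting criterion, subject to that check, will be α1 less than 0.15 µm away, edge to edge in 3D. We will report total and receptor-confirmed contacts, excluding none for lacking gephyrin.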